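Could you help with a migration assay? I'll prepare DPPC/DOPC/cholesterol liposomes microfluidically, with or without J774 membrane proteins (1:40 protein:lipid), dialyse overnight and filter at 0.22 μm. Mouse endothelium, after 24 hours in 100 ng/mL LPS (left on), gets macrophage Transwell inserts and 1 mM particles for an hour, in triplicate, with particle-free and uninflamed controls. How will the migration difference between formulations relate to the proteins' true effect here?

A Transwell assay counts macrophages crossing a porous membrane towards signals from the endothelium below. Your two formulations share their lipids, dose and processing, so comparing them isolates what incorporating the proteins adds, such as binding chemokines or altering cell behaviour.

The protein preparation could bring extra endotoxin, which neither dialysis nor a 0.22 μm filter reliably removes. To matter, though, it would have to add appreciably to the LPS already present. Your endothelium has had 24 hours in 100 ng/mL, and because that stays on, the macrophages encounter it too. Even a nanogram per mL of contamination would add just 1% to a dose that is already near saturation, and would have only an hour to act.

The migration difference in the inflamed wells should therefore reflect the proteins' true effect at this dose and time, within the scatter of your triplicates. Fewer migrating cells with protein-bearing liposomes means inhibition, and more means promotion. Use the particle-free wells to see what lipid alone does, and the uninflamed wells to establish baseline migration.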